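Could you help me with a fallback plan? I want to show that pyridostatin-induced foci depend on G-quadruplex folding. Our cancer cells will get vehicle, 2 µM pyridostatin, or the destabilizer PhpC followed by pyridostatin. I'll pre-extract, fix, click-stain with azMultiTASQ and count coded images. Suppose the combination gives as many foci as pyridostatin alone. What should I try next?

Most people would suspect that the drugs and probe compete for uptake, but your probe goes on after the cells are opened and fixed. I'd look instead at the assumption that your blocking agent does nothing except block. If such an agent also moves the readout by itself, the combined treatment reports both actions at once, and they can cancel.

Here PhpC could remove much of the pyridostatin response while adding foci of its own. The totals would match, and you would wrongly decide that folding is irrelevant.

With this staining protocol, PhpC alone can indeed raise counts, about 1.5-fold in the nucleus and 4.5-fold in the cytoplasm. The evidence is limited and the cause unknown. So before changing doses, repeat with four conditions: vehicle (V), ligand (L), PhpC alone (P) and both (PL). Give 20 µM PhpC an hour before the ligand, continue for four hours, and count the compartments separately. For each independent experiment, calculate R = (PL/P)/(L/V), and test log R across experiments. You are looking for L/V clearly above one and R below one. Since a higher baseline shrinks ratios anyway, also check that PL − P is smaller than L − V.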